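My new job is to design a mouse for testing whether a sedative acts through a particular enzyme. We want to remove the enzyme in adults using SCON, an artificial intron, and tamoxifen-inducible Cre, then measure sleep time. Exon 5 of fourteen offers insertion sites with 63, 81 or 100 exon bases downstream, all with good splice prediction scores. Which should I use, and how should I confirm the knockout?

This design relies on a piece of RNA staying in the message, although it still begins with a strong splice donor. Such a signal can pair with an acceptor further along and carry off neighbouring coding sequence too.

Mine could splice straight to exon 6, removing the stop codons and the tail of exon 5. With 63 or 81 bases gone, the enzyme would be shorter but possibly active. The sedative might still work, and I'd wrongly dismiss its target.

Experience with artificial introns is mixed, and prediction scores can miss this event, so I need RNA evidence. At an affected locus, some messages skip before Cre and essentially all do afterwards.

I'll use the 100-base site, once I've confirmed that skipping produces an early stop. In wild-type, Cre-negative and induced brain, I'll quantify the tail's junction with exon 6 beside a distant junction, which also counts skipped messages. A greater fall at the first would support skipping. Before testing the sedative, I want sequenced RT-PCR products showing that messages in recombined cells either lack the tail or retain the stop-bearing remnant and, if possible, protein loss confirmed.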